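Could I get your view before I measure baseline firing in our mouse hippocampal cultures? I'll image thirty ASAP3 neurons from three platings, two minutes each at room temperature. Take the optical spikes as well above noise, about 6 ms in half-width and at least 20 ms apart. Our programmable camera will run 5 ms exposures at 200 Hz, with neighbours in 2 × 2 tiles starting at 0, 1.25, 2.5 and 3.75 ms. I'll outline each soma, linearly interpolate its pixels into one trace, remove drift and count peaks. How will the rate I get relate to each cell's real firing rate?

Counting peaks in an interpolated trace is an approach suited to densely sampled signals such as electrode recordings. It relies on each event being captured, remaining above noise and staying separate from its neighbours. Combining staggered pixels adds the requirement that they all see the same waveform, which holds here because a soma is effectively isopotential and spans many tiles.

The main concern is that a 5 ms exposure is nearly as long as a 6 ms spike, so events might be lost or merged. However, 5 ms exposures at 200 Hz leave essentially no dead time, and a spike cannot fall between frames. A spike split across two exposures in one pixel is nearly centred in a neighbour's exposure. Averaging the four phases therefore cancels most aliasing and makes peak height almost independent of spike timing.

The averaging does not undo blur from exposure and interpolation. Together, these broaden a 6 ms spike to roughly 8 to 9 ms and lower its peak by roughly 30%. Merging would become a problem at separations of around 10 ms, whereas these spikes are at least 20 ms apart and will have a clear trough between them. The lower amplitude would matter only for spikes near the noise.

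Another possibility is that staggering turns one spike into several peaks. With each pixel interpolated at its own exposure times, the four versions overlap into one hump. Brightness differences could produce a 200 Hz ripple if raw samples were simply interleaved, but interpolating before averaging gives every pixel a contribution at every time point and avoids this.

The measured rate should therefore match each cell's real firing rate during the two minutes at room temperature, with one peak per action potential. The spikes will look somewhat broader and smaller, but the count divided by 120 seconds needs no correction.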